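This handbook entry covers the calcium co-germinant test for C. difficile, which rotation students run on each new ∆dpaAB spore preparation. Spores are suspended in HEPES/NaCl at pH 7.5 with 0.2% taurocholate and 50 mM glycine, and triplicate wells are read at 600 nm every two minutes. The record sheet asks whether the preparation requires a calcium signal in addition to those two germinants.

Leave background calcium in the negative wells.

1. Compare untreated, unsupplemented buffer against 5 mM CaCl2. Germination apparently needs low-micromolar calcium, probably as a cofactor, so depletion would make the signal look essential.
2. Score germination without supplementation as "signal dispensable." Traces remain, so never write "calcium-independent."
3. Separately, titrate 0–50 µM EGTA to find the lowest largely blocking dose, because backgrounds vary.
4. At that dose, test EGTA, equimolar CaCl2, both and neither. Partial or full rescue supports a trace requirement, provided calcium alone does not stimulate.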